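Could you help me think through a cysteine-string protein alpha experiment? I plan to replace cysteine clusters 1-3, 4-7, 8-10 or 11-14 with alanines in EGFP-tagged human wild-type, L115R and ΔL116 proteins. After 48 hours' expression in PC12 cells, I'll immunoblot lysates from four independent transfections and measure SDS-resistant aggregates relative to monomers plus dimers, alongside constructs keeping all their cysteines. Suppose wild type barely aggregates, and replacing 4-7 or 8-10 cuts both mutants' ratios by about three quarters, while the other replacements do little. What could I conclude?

EGFP, at about 27 kDa, is slightly larger than CSPα itself, so it is natural to wonder whether the tag could affect palmitoylation or aggregation. To explain your pattern, though, it would have to drive aggregation only with the disease mutations, and only when two particular cysteine clusters were present. Every construct carries the same tag, on a terminus far along the sequence from the cysteine string. Tagged wild type barely aggregates, and the mutants still aggregate with clusters 1-3 or 11-14 replaced. The tag might shift the absolute ratios somewhat, but it is a very unlikely source of those differences.

You could therefore conclude that efficient formation of SDS-resistant aggregates by both L115R and ΔL116 in PC12 cells depends on the central cysteines, 4-7 and 8-10. Neither cluster can sustain full aggregation without the other, whereas each flanking cluster is largely dispensable on its own. Position matters more than the number of cysteines removed, since replacing the three at 8-10 has a large effect and replacing the four at 11-14 does little. The matching pattern in the two mutants also suggests that they aggregate by a shared mechanism.

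Those cysteines are normally palmitoylated and help anchor the protein to membranes, so the result fits a model in which palmitoylation or membrane association of the core promotes aggregation. The substitutions establish which residues are needed, while the chemistry behind that requirement would be a separate question.

I would show the ratios from all four transfections, comparing each replacement with its own cysteine-intact parent. Describe the effect as a roughly 75% fall in the ratio of aggregates to monomers plus dimers, with some aggregation remaining.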